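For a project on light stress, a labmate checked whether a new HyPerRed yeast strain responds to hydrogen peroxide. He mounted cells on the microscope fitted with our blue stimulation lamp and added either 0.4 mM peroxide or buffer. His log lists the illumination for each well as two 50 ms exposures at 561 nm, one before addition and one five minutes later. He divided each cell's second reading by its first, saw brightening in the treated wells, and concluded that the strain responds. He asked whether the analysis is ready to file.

A hasty reanalysis would overstate the response if it boosted these readings with a fading curve borrowed from the project's blue-light runs. Such curves describe cells illuminated continuously for minutes. Under those conditions HyPerRed can bleach faster than peroxide brightens it, and the signal has to be recovered by dividing by the insensitive C199S probe under matching light.

His log shows that these cells received no blue light and only a tenth of a second of excitation altogether. The cause of that distortion is absent, and his before-and-after ratio is the right measure. He can finish it in the normal way.

1. He should match cells between the two images and discard any that moved out of focus or saturated the camera, applying the same rules to all wells.
2. He should subtract background and take each remaining cell's median fluorescence.
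3. He should keep his calculation, f = F(after)/F(before). The percentage change is 100 × (f − 1).
4. He should plot the values for peroxide and buffer side by side, marking each well's average. The buffer wells account for handling and focus drift.
5. He should report the difference and its uncertainty across independent cultures. If he wants a test and the values are skewed, Mann–Whitney is suitable.
6. He should file the exposure settings with the result so that readers know the conditions under which it holds.

Brightening beyond the buffer response can be taken at face value as a response to the added peroxide. The sensor's range is only about twofold, so a much larger ratio would be a reason to inspect the background subtraction. Otherwise his conclusion stands, expressed as a relative change in fluorescence.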